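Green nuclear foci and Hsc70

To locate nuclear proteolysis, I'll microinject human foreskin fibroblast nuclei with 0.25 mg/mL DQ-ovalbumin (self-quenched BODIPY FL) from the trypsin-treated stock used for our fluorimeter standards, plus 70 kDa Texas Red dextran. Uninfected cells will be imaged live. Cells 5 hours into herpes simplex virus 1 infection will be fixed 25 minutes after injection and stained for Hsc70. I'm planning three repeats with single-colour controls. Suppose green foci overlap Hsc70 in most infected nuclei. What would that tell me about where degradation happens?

It would not tell you where degradation happens, because your probe was cleaved before injection. DQ-ovalbumin reports proteolysis by losing its self-quenching, and trypsin has already done that to the stock used for your standards.

Could the foci simply be fragments that were made elsewhere and then collected? Here that is a serious possibility, since you are injecting fluorescent fragments directly. Peptides carrying hydrophobic BODIPY could stick to aggregates or bind chaperones such as Hsc70, and 25 minutes is ample time to diffuse throughout a nucleus. Overlap could thus arise with no nuclear proteolysis at all. The dextran identifies injected nuclei, and the single-colour controls check bleed-through, but neither reveals where cleavage occurred. At most, you could say that fluorescent fragments accumulate at Hsc70 foci.

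Use intact, quenched DQ-ovalbumin, and test whether fluorescence develops over time and is reduced by a proteasome inhibitor. Keep the digested stock as a control for fragment accumulation, and image infected and uninfected cells the same way. If digested probe also marks the foci, their brightness alone cannot locate proteolysis.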